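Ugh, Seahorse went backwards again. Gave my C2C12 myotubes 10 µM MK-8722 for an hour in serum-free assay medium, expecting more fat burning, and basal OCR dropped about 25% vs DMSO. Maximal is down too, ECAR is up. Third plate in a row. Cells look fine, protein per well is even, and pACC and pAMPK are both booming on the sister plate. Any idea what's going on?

My bet is that you're overdosing. At 10 µM without serum to bind it, MK-8722 can inhibit respiration, which fits your lower basal and maximal OCR with higher ECAR, even in cells that look fine. Booming pAMPK is a warning too, though not proof: low doses raise pACC with little change in Thr172, whereas mitochondrial inhibition raises AMP and drives both.

On the next plate, inject 0.1, 0.3, 1, 3 and 10 µM from a port, follow OCR for an hour, then run the stress test, with sister wells for pACC and pAMPK. A drop within minutes, only at doses above those saturating pACC, points off-target. Use the lowest dose that gives strong pACC with pAMPK near baseline, probably 1 µM or less.

If OCR instead tracks pACC, AMPK may be cutting ATP demand and favouring glycolysis, though that explains the lower maximum less well. Retitrate FCCP with drug present, and if it's still unclear, see whether the drop survives AMPKα1/α2 knockdown.

Also, standard assay medium contains no fat to burn. Limit substrate overnight (0.5 mM glucose, 1 mM glutamine, 0.5 mM carnitine, 1% serum), then assay with about 150 µM palmitate on BSA, 0.5 mM carnitine and 2.5 mM glucose. Include BSA-only and 4 µM etomoxir controls, and recheck pACC because albumin binds drug. Look for a larger etomoxir-sensitive share of OCR, since cells can switch fuel without using more oxygen.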